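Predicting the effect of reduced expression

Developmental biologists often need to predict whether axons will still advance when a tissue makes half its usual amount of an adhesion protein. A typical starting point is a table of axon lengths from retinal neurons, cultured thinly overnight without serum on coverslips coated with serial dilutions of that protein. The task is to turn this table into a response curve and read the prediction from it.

Such lengths arise from growth on both the coating and, apparently, proteins that cells release onto glass. This background can flatten the curve, falsely suggesting that halving expression is harmless. Build the curve instead on hexagonally spaced gold nanodots surrounded by cell-repellent polyethylene glycol. Anchor the ectodomain's membrane-proximal His tag through a nickel-charged thiol-nitrilotriacetic acid linker. Singly occupied dots d nanometers apart present 1.155 × 10⁶/d² molecules/µm². Test native density, half that, and lower values, allowing for thresholds. Not every laboratory sees masking, so examine plain glass too, and verify that the polymer alone retains virtually no cells.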